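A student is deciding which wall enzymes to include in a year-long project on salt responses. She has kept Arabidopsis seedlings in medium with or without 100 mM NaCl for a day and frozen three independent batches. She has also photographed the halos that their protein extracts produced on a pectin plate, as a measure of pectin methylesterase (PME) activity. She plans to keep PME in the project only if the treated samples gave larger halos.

**1. Could her rule discard an enzyme that matters?**

Yes. Salt appears to stimulate PME that is already present. Extraction replaces the surrounding ions, so both groups can give matching halos even if their enzymes worked at different rates in the plant.

**2. What should she measure before deciding?**

She should extract each batch with 500 mM KCl, avoiding NaCl, and divide every extract between pectin gels with and without 100 mM added NaCl. Wells receive 5 µg protein in equal buffer volumes, with boiled controls on both gels. After overnight incubation at 37°C and ruthenium red staining, she compares halo areas within each extract. She should also dot-blot wall pectin with the antibody 2F4 to detect de-esterification, including seedlings given salt plus the PME inhibitor epigallocatechin gallate.

**3. Which outcome would justify keeping PME?**

Larger halos on salt gels, unchanged extractable activity, and a rise in 2F4 signal that the inhibitor reduces would justify studying PME activation. Activation in the plant would remain an inference, and it would not tell her which isoform to pursue.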